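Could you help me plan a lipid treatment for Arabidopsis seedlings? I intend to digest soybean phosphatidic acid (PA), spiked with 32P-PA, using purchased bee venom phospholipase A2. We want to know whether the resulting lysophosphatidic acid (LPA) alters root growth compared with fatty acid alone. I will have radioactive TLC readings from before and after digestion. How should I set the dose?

Those readings come only from molecules that retain phosphate, so monoglyceride would go unseen. A product migrating like it can appear with fluorescent ether-linked PA, though soybean PA remains an open question.

Base doses on a phosphate assay of isolated LPA, since PA consumption could overstate them. First, chromatograph an unlabelled digest beside an enzyme-free incubation in 60:40:1 hexane/diethyl ether/acetic acid. Primuline staining must reveal a monoglyceride standard, loaded at your threshold of concern, away from the origin. Monoglyceride in both samples means reviewing the PA and its handling. In the digest alone, it means purifying. In neither, treat your seedlings.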